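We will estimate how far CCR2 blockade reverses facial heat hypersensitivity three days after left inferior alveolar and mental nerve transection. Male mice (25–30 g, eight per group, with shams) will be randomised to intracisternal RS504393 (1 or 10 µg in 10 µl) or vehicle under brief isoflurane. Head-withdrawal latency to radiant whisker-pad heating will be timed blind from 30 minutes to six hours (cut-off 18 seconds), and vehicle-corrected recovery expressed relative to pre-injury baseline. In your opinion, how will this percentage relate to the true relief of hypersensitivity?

The notable detail is the route. An intracisternal injection bathes the medulla, reaching the trigeminal nucleus caudalis as intended, but also nearby circuits controlling arousal and head movement. Because the endpoint is a movement, a sluggish mouse would show a longer latency and appear to have less pain.

For that to inflate the percentage, RS504393 would have to slow withdrawal more than vehicle does, by an appreciable part of the injury-induced deficit. There is little reason to expect this. CCR2 antagonism is not a typical sedative or muscle-relaxant mechanism, and a quick head flick makes modest motor demands. The more obvious causes of sluggishness are the anaesthetic, the solvent and the 10 µl injection, which is sizeable for a mouse. All three are shared with the vehicle group and accounted for by the correction, and brief isoflurane should have largely worn off by 30 minutes.

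The shams also bear on this. General motor slowing would lengthen latency in dosed shams as well as injured mice, whereas relief of hypersensitivity should move injured mice towards baseline and leave shams about where they were. The latter is the pattern I would expect if the drug works. The 18-second cut-off should not compress recovery either, provided the lamp is set in the usual way, with baseline latencies comfortably below it.

I would therefore expect the percentage to be a fair estimate of the true relief of heat hypersensitivity. At each time point, divide the drug-minus-vehicle latency by the gap between pre-injury baseline and the injured vehicle group. For illustration, a baseline of 12 seconds, a vehicle latency of 8 and a drug latency of 11 give 75% reversal. Report both doses across the time course with confidence intervals, which may be fairly wide with eight mice per group. The design is sound for this purpose.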